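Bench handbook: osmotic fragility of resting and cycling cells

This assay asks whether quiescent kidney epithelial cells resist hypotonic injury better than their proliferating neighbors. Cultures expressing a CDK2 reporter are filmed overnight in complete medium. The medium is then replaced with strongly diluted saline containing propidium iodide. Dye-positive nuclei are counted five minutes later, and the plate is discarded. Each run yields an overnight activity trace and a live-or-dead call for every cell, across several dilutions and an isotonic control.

1. Divide the cells into quiescent and cycling groups from their traces just before the medium change, and compare those two groups directly. Starting labels cause trouble in stress experiments lasting a day or two, when cycling cells have time to withdraw into quiescence and their improved survival narrows the gap. Here the outcome is recorded after five minutes. Settling into quiescence takes hours, so each cell meets the entire challenge in the state you assigned. No class of converted cells or extended tracking is needed.

2. Set the activity cutoff from the overnight recordings before viewing the dye channel. A cytoplasmic-to-nuclear ratio staying at or below about 0.5 is a reasonable starting definition of quiescence. Fixing it first keeps the outcome from influencing the labels.

3. Set aside cells born within the last three hours, and report their number. Newborn cells have low activity whichever path they will take, so they cannot yet be assigned reliably.

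4. Ignore reporter readings taken in the diluted saline. Swelling and leakage alter fluorescence without indicating a cell-cycle decision.

5. Apply one propidium iodide threshold to all wells, and count detached cells separately. Scoring only the cells that stay attached can favor whichever group sheds its injured members.

6. For each well and group, divide dye-negative cells by the cells present at the start. Check the isotonic wells in the same way, because handling alone can damage membranes. With one endpoint, proportions are sufficient and survival curves add nothing.

7. Calculate the quiescent-minus-cycling difference at each dilution, and give a confidence interval across independent runs. Cells sharing a well are not independent replicates.

8. Interpret the result as it stands. A narrow interval around zero means that the two states have similar immediate fragility. A clear difference links starting state to membrane rupture, although size or attachment could explain it. Neither result addresses later recovery.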